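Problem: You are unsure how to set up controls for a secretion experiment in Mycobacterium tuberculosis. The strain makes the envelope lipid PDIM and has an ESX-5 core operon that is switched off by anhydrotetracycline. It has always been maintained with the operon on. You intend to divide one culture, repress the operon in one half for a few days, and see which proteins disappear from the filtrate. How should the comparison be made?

Solution: Compare the two halves directly. Hidden background defects are a concern when a mutant is recovered alive despite losing an essential function. Such ESX-5 mutants can retain PDIM yet stay hypersensitive to ampicillin plus clavulanic acid after complementation. Your strain has not had to survive without ESX-5, and both halves share one background.

Confirm repression, harvest together, and load filtrate from equal cell amounts. Include the usual lysis marker and a wild type given anhydrotetracycline. If those controls are clean, attribute the lost secretion to repression of the operon.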